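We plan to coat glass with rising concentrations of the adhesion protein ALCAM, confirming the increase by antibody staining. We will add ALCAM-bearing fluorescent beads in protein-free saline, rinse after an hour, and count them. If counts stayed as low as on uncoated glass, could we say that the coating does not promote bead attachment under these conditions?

Yes, though I first asked whether the control could acquire the very thing you are adding, since that can flatten a dose response. In neuronal cultures, glass can support enough attachment to obscure ALCAM, apparently because cells shed proteins onto it. Labs disagree, so people culturing neurons should check, and measure density effects with oriented, regularly spaced protein on passivated glass.

That masking needs a source of adhesive material. Your assay contains no cells, and the saline brings no protein. Use your ordinary coating series, rinse every surface identically, and report no detectable increase in bead attachment, with a confidence interval, for that coating method and rinse.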